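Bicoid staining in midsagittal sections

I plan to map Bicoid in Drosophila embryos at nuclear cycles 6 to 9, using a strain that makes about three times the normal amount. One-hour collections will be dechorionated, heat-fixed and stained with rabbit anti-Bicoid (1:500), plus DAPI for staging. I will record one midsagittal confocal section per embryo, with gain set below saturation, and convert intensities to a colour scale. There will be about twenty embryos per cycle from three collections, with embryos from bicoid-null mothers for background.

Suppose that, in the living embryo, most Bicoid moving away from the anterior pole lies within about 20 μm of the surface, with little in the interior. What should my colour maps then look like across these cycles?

Let's draw the embryo as an oval with a 20 μm shell. It is roughly 500 μm long and 180 μm across, so a midsagittal section cuts that shell as two strips, dorsal and ventral, joined at the anterior. Confocal resolution easily separates those strips from the core.

Now suppose our maps came out wrong although the null embryos were clean. The nulls tell us about nonspecific staining, but nothing about Bicoid lost during preparation. Heat fixation doesn't cross-link, so could we have washed some out? Possibly, but heat rapidly denatures and coagulates the protein-rich cytoplasm while the vitelline membrane still encloses it, trapping proteins largely where they were. A uniform loss would only dim our picture. To erase the pattern, we would have to lose most of the cortical pool while preferentially keeping the sparse interior one, and we have no good reason to expect that.

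The nulls also can't show whether antibody penetration or light loss makes the centre look too dark. That could exaggerate the contrast, and it would matter if we were trying to prove the interior empty. Here, though, we have supposed that it really holds little Bicoid, so this bias wouldn't change the overall pattern.

We should therefore see a hot anterior cap, with arms of signal running backwards just beneath the dorsal and ventral surfaces, about 20 μm thick and fading with distance. The yolky interior should stay cool, near the null background. From cycles 6 to 9, the arms will probably brighten and reach further back as protein accumulates, and nuclei approaching the anterior cortex may appear as bright spots towards the end. The maps should show a lengthening horseshoe, with no broad front advancing through the core.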